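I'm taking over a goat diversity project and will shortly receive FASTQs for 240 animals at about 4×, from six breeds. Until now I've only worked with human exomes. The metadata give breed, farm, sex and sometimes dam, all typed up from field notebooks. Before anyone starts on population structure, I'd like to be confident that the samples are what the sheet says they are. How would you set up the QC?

Build one report comparing recorded and inferred identity, using genotype likelihoods because hard calls at 4× are unreliable. Verify checksums, run fastp, map to ARS1.2 with BWA-MEM, mark duplicates and review in MultiQC. Low mapping rates or unusual mitochondrial matches flag wrong species.

Infer sex from X to autosome depth, noting that ARS1's X sits in unplaced scaffolds. Plot the ratios and set cutoffs between the two clusters, since human defaults may not suit another assembly. Run ANGSD on autosomes, then NgsRelate within breeds to check dams (kinship near 0.25, almost no opposite homozygotes). Search for duplicates across all samples. Excess heterozygosity with many apparent relatives suggests contamination.

Use PCAngsd, with close relatives removed, to flag breed mismatches, remembering that intermediates may be real crossbreds.

Ask for plate maps and notebook scans now, since swaps often involve neighbours. Keep the original sheet untouched, and relabel only when two independent clues agree.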